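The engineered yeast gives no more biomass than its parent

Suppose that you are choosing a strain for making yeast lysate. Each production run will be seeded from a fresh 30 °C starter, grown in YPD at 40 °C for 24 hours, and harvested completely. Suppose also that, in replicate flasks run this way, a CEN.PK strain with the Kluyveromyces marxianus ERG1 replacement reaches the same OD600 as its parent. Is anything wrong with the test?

Nothing needs fixing. A tie is the expected outcome for these strains in their first 24 hours at 40 °C.

It becomes misleading when used to predict prolonged growth in the heat. If each hot YPD culture seeds the next, the replacement strain gains a density lead at the third daily passage. A process of that kind should be evaluated over about seven passages, with a reset to OD600 0.1 each day.

Your runs always begin with cells from 30 °C and end in a complete harvest. Every run is thus a first passage, and a single shift reproduces it exactly. Whatever causes the later lead, your process never gets that far, and choosing on passage-seven densities would credit the strain with biomass you would not collect.

Finish the comparison in the normal way. Use five independent starters per strain, inoculate at equal density, and compare the 24-hour readings with a two-sided Welch's t-test. If they match, record no detectable biomass gain for this process and keep the parent strain.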